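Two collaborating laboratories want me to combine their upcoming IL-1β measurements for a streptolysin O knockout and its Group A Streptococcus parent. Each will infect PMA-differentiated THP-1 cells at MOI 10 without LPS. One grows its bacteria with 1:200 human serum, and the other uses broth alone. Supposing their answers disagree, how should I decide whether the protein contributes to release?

Both could be measuring correctly. In this cell model there is a streptolysin O mutant that enters in greater numbers than wild type but induces less IL-1β. Once opsonized, it enters in greater numbers still, and the strains' release nearly converges. Averaging across sites could bury that pattern.

I therefore need each site to run both preparations of both strains. Alongside IL-1β, they should plate washed cell lysates after antibiotic treatment and again at harvest.

It would be tempting to explain any convergence by extra ingestion, but I would be guessing. More ingestion need not mean more cytokine: opsonized Francisella enters human macrophages far more efficiently and elicits less IL-1β. If loads differ, I need either inocula titrated to matching loads or cytochalasin D and vehicle across all arms, with the block confirmed by plating. A deficit returning at matched loads would support masking, while a fall under blockade would implicate uptake without revealing activity per bacterium.

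I will send both sites the four-arm design and analyse the serum and broth results separately.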